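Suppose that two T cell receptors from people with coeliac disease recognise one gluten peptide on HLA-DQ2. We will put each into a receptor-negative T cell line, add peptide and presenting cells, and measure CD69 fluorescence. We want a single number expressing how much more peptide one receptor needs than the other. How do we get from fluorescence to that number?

Sensitivity concerns dose, whereas fluorescence depends on both dose and time. In transduced lines, MR1-reactive receptors about tenfold apart in early sensitivity can give equal CD69 overnight at one dose. Peptide–MHC is untested, so assume that a late match leaves the question open.

One possible explanation gives a simple model. Let CD69 above background be M(1 − exp(−rt)), where M is a shared plateau, t is time, and r is a rate set by receptor and dose. When rt is large, every receptor gives nearly M. When rt is small, the signal is approximately Mrt, which preserves differences. Alternatively, dose saturation alone hides the gap, and an early titration handles that too.

At a fixed time below the plateau, equal signals imply equal rates. The required number is therefore dose B divided by dose A at equal CD69. Attributing it to recognition requires similar responses to time-matched anti-CD3, which bypasses the peptide.

Titrate duplicate plates for 4 and 20 hours, sampling earlier if neither separates the curves. Calculate the ratio at subsaturating doses where they separate, looking first at 4 hours.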